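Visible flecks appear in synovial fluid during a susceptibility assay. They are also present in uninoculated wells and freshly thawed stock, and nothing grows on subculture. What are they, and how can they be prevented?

They are most likely fibrin and other proteins that have precipitated during freezing and thawing. Synovial fluid can contain enough fibrinogen to clot slowly, especially if it is bloodstained or from an inflamed joint. Their presence in fresh stock excludes drug precipitation as the source, and negative subcultures make contamination unlikely.

Warm an aliquot to 37 °C for 15 minutes, then spin it and examine a wet mount of any pellet or surface layer. That should separate the main possibilities:

1. Flecks that dissolve on warming suggest cryoprecipitate. Thaw quickly at 37 °C, since slow thawing in the fridge encourages it, and avoid refreezing.
2. Persistent strands or wisps suggest fibrin. Reject bloody collections, and let fresh fluid finish clotting before clarifying it.
3. Cells or tissue fragments mean inadequate clarification. Spin at about 3,000 g for 15 minutes before freezing.
4. Floating, refractile droplets are fat. Spin cold and draw the fluid from beneath the surface layer.

For your existing stock, thaw at 37 °C, mix by gentle inversion, and spin at 10,000 to 16,000 g for 15 to 20 minutes, because viscous fluid clears poorly at low speed. Leave a generous margin above the pellet. Incubate some supernatant overnight under assay conditions to check that it stays clear. If flecks return, check for evaporation and pH drift, as the fluid turns alkaline when it loses carbon dioxide, then try another lot. Avoid fine filtration, which removes hyaluronan, and EDTA or citrate, which can alter susceptibility.

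Clarification can also remove fibrinogen that staphylococci use to clump, so compare growth, aggregation and a control strain's MIC before and after, then treat every batch identically.

A few remaining flecks need not invalidate the assay, but they can be mistaken for bacterial aggregates. Photograph the plate at time zero, keep matched uninoculated wells, and confirm doubtful endpoints with resazurin or colony counts after dispersal.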